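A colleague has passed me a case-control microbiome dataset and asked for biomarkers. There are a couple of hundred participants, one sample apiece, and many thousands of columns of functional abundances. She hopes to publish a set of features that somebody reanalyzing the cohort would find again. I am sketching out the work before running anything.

A rushed answer could wrongly announce that hardly any biomarkers reproduce. I could get there by ranking with SHAP, intersecting selections, and taking good accuracy as proof that the ranking was fine. Yet unanimity punishes every wobble, and Gini averaged across forests may keep features that SHAP loses at much the same AUC.

So I'll set up ten splits, with 20 forests inside each training portion, changing seeds and validation holdouts. After averaging the normalized Gini vectors, I'll keep whatever precedes the elbow, where the descending scores dip farthest under their end-to-end line. I'll allow five passes of fitting and trimming, logging median AUC and features chosen always, at least eight times, and at least once.

Overtrimming could produce the same false announcement. If cases are easy to spot, informative features can disappear at no cost in accuracy, so a sparse best pass sends me back to earlier ones.

Other groups' experience points both ways, so I'll tally recurrence under both metrics without changing the splits. I'll also tell her that these remain candidates until an independent cohort supports them.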